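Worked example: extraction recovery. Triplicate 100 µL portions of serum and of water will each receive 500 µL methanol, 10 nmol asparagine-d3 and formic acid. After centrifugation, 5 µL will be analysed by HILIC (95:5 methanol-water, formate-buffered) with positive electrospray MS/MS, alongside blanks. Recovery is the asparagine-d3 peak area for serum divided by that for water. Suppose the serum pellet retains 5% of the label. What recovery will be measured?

If the pellet retains 5%, then 95% of the label remains in the extract. The peak area ratio will equal that figure only if asparagine-d3 gives the same signal per mole in both extracts.

Is that likely here? Methanol removes most protein but leaves salts, metabolites and many phospholipids. After the sixfold dilution, sodium is roughly 23 mM, over a thousand times the label's concentration of about 17 µM. Methanol is also a strong eluent in HILIC, so asparagine will probably be weakly retained and poorly separated from these components. Material that elutes with it alters electrospray ionization, usually suppressing it, and the effect can easily be tens of percent. The water sample has no such burden, and blanks cannot correct a change in response.

An isotope label normally compensates because analyte and standard are suppressed together in one injection. Here, the label's raw area is compared between different matrices, so nothing cancels. Measured recovery equals 95% multiplied by the relative response in serum. For illustration, 40% suppression would give 57%.

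To isolate extraction loss, divide the area from serum spiked before precipitation by that from serum extract spiked afterwards at the same nominal concentration. That should give about 95%.

As designed, the measured recovery will probably be well below 95%, by an amount that cannot be calculated from the pellet loss.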